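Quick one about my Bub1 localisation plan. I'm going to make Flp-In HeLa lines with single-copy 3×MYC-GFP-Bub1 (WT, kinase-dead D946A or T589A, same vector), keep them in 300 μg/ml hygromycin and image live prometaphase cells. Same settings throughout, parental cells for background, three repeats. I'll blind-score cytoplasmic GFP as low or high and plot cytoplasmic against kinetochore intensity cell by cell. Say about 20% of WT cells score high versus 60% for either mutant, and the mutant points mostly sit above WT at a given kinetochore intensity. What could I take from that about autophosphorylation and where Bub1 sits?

Think of what a tagged Bub1 molecule experiences. After nuclear envelope breakdown, it moves between the cytoplasm and phosphorylated KNL1 on kinetochores, competing with endogenous Bub1 for sites. Because you image it live, there is no extraction or fixation to remove the soluble pool before you measure it.

Could the mutant cells simply contain more protein? A single copy at the same locus in the same vector should match synthesis closely, although stability could differ. A modest excess might push more cells over your "high" threshold, but your scatter plot addresses this. With unchanged binding, extra protein would move cells further along the WT curve, whereas your mutants sit above it at matched kinetochore intensity. Abundance could mimic that if kinetochore signal had plateaued, but both mutants would also need to accumulate appreciably more than WT. That is the less likely explanation, and you can check the overlapping, rising part of the curves and total cell fluorescence in the same images.

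The molecule's docking sites also dwindle as microtubules attach, so a late prometaphase cell has less Bub1 on its kinetochores than an early one. To explain your result, though, both mutant lines would have to be sampled consistently later than WT. With the same staging criteria over three repeats, I would expect this mainly to add scatter.

You could reasonably conclude that losing kinase activity or T589 shifts Bub1's balance toward the cytoplasm relative to kinetochores, with three times as many cells scoring high. The similarity of T589A to D946A supports the idea that autophosphorylation at T589 helps limit the cytoplasmic pool and favours kinetochore residence. It doesn't mean a threefold concentration change or that the mutants cannot dock. Steady-state images also can't distinguish slower binding from faster release, so you would need FRAP to make a claim about turnover.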